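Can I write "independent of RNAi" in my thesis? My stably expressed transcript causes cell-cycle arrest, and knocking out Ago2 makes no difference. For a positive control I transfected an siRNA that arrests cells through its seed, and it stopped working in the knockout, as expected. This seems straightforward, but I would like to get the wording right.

Not yet. Expressed shRNAs can stay active in Ago2 knockouts that no longer respond to transfected siRNAs, plausibly through other Argonautes. Not every lab sees this, so try it in your cells.

Run at least two seed-acting shRNAs using your transcript's vector type, selection and timeline. Verify expression and compare them with a scrambled hairpin in each genotype. You can argue against RNAi only if their effects disappear in the knockout while your transcript's remains. Until then, write, "Arrest does not require Ago2 in this line, but RNAi is not excluded."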